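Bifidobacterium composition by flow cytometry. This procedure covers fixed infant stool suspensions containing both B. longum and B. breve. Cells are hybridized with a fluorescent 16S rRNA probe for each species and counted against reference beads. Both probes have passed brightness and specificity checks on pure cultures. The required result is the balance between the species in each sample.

1. Hybridize a parallel aliquot of every sample with a genus-wide probe. Species probes that work on cultures can miss cells in mixed specimens, and dividing by their sum inflates the better-detected species.

2. Convert events to cells per volume, giving A and B for the species and G for the genus, so that tubes are comparable.

3. Replicate the genus tube to learn how much disagreement handling alone causes. There is no validated tolerance for this comparison.

4. Use A/(A + B) only when A + B matches G within that spread. A clear excess calls for checking cross-hybridization and genus signal strength.

5. Record any deficit, 1 − (A + B)/G, as unassigned, alongside A/G and B/G. Do not split it proportionally, because it could all belong to one species.

6. Give the first species' share as A/G to 1 − B/G, and call it predominant only when the lower limit clearly exceeds half. Withhold these limits if other bifidobacteria are present or the genus probe detects the two unequally, since they then no longer hold.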